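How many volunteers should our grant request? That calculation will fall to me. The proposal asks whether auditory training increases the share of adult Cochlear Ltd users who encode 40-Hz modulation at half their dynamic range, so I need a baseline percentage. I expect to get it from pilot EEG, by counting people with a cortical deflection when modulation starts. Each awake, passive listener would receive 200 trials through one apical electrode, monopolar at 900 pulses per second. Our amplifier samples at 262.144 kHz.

I should build the baseline from both the onset deflection and the steady-state response, the activity that follows the modulation, using the same trials. With these users and settings, only a minority show the deflection at half depth, whereas roughly four fifths show steady-state activity. Counting deflections would promise far more room for improvement than exists, and my sample size would inherit that error.

I'll need the far-side mastoid referenced to Cz, with straight lines bridging from 100 µs before to 900 µs after every pulse onset. After removing the top 5% of trials by peak-to-peak size, I'll run Hotelling's T² at 0.05 on the complex 40-Hz coefficients during modulation, and again on the onset waveform low-passed at 14 Hz.

The implant's own signal could inflate my count. So each volunteer also gets full-depth runs at 34, 37, 40 and 43 Hz, with 300 epochs of 1.024 seconds apiece. Regressing unwrapped phase lag in degrees on frequency and dividing the slope by 360 gives the delay. I'll accept 0.030–0.050 seconds as neural and treat near zero as artifact.

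Anyone lacking a valid response is unresolved and gets a listening test. I'll size the proposal once that combined count is in.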